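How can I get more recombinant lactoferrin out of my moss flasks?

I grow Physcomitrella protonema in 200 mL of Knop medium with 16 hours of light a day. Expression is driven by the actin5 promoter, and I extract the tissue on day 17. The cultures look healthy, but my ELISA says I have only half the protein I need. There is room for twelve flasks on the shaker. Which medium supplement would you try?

Most people would reach for 1% glucose or sucrose, hoping for more tissue and plenty of quick-growing caulonema. With your promoter and lighting, either can remove most of the product by day 17, and you should not expect glucose to add useful biomass. A reassuring ELISA at one week does not rule this out. The cause is unknown, and the evidence is limited to a single line and protein.

Try auxin instead. It also induces caulonema, but tends to push product up.

Use sugar-free Knop with microelements and 1 g/L MES at pH 5.5, inoculated at about 100 mg dry weight per litre. Divide your flasks into four triplicates: untreated, 10 µM 1-naphthaleneacetic acid on day 3, the same dose on day 6, and, if you want to check your own line, 1% glucose alone.

Measure biomass, nitrate and lactoferrin every few days through day 17. Compare total yield, meaning lactoferrin per gram fresh weight times grams harvested, since auxin may cost some growth. Then harvest wherever that total peaks.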